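One oxygen atom, sitting on the other side of an amide bond, distinguishes a marker of fungal infection in beer from the familiar plant compound coumaroylserotonin. Their masses are identical, so the marker invites the wrong name until its fragments are compared with a standard's. One number can describe two different things.

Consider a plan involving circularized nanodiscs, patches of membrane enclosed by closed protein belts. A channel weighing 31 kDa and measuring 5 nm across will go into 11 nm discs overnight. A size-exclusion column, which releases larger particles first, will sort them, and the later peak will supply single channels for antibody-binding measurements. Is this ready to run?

Again a lone measurement is supplying a name, and anything else with that value will inherit it. Exit time stands in for molecular mass, and the one-channel disc for the familiar compound. The impostor is a disc with two channels, whose behaviour would be reported as that of one. Unlike the beer compounds, these discs have different ingredients, so counting components can tell them apart.

The plan needs that count. With this channel, two-copy discs emerge later than one-copy discs, about where singles in a smaller, 9 nm belt appear. The second channel probably squeezes out lipid while the belt prevents expansion. Save both peaks separately and count channels in averaged cryo-electron microscopy images. Cross-check on a calibrated gel, looking for one channel per two belt proteins, and expect to use the earlier peak.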